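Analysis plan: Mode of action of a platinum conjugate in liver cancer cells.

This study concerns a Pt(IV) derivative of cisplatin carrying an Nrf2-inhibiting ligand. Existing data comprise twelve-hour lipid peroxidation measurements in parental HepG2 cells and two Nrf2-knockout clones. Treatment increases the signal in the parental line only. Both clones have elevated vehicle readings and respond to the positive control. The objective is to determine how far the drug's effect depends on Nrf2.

Rationale. The conjugate releases its components upon reduction, and Nrf2 regulates cellular reductants. An unresponsive clone may therefore lack active drug as well as target. Elevated baselines and assay headroom cannot separate these explanations, so uptake and release will be the primary endpoints.

1. Treatments. Every line will receive vehicle, conjugate, cisplatin, ligand, and cisplatin with ligand at equimolar doses. Cisplatin provides platinum that requires no reduction, which ligand-free Pt(IV) would not. Sampling at 4, 12, 24 and 48 hours will allow for delayed activation.

2. Descriptive measures. Peroxidation will be tabulated as baseline and fold change. Absolute glutathione will be reported for treated and untreated cells, with depletion defined as 1 − treated/vehicle. No glutathione value will count as establishing or excluding an activation defect, because protein cysteines can also reduce Pt(IV).

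3. Primary endpoints. Uptake will be measured as total platinum per cell. Release will be determined by LC-MS of intact conjugate and free ligand. Each clone will be compared with the parental line at every time, with confidence intervals.

4. Independent target test. Nrf2-overexpressing cells will be examined because they preserve the reductant supply. An attenuated but persistent response will suggest partial dependence.

5. Decision rules. Diminished release with comparable uptake will be classified as impaired activation. Comparable uptake and release, with headroom, will support target dependence. A knockout response to cisplatin but not conjugate will raise suspicion of defective uptake or activation. A ligand that suppresses Nrf2 targets without increasing peroxidation will be termed a possible sensitizer.

6. Uncertainty. The literature is divided on whether Pt(IV) agents require glutathione, and this conjugate may activate normally. We will check by measuring uptake and release in parental cells depleted with buthionine sulfoximine. Viability will not serve as a substitute.

Pending these analyses, reports will state only that the twelve-hour response is absent in the clones.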